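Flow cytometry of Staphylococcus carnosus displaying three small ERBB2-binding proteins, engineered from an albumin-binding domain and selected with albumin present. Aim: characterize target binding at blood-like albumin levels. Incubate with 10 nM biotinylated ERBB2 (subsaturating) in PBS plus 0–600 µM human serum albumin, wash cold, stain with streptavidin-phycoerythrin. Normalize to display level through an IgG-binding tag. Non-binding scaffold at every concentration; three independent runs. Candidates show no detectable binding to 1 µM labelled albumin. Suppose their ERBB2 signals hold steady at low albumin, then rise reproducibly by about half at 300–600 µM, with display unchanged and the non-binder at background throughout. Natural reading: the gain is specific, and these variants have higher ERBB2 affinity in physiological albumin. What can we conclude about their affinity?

At a subsaturating ERBB2 concentration, the signal per displayed protein depends on affinity, on the effective concentration of ERBB2, and on how much label each occupied site retains after washing. If albumin tightened binding, the signal would rise while display and background stayed constant. Well below saturation, a fall of about one third in the dissociation constant would give the observed gain.

The same pattern might, however, arise without any special response by these variants. Increased display is excluded by the tag, and general sticking of ERBB2 to cells is excluded by the non-binder. Yet the non-binder cannot reveal anything that multiplies existing binding, because one and a half times no binding is still no binding.

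Albumin could act as such a multiplier by keeping dilute ERBB2 off the tube walls. Surface blocking should be largely complete by about 15 µM, or 1 g/L, so it fits poorly with a rise that appears only at 300–600 µM. Those concentrations correspond to 20–40 g/L, where albumin occupies a few percent of the solution and excludes a large protein such as ERBB2 from considerably more. This crowding could plausibly favour association enough to give a gain of this size, and would be expected to help other ERBB2 binders too. Concentrated albumin might also promote ERBB2 self-association, adding avidity or more biotin per bound site. Either would leave display unchanged and the non-binder dark in all three runs.

A direct effect on the variants also remains possible. They descend from an albumin-binding domain, and a negative test at 1 µM cannot exclude an interaction in the hundreds of micromolar. Selection with albumin present does not establish such an effect, though, since it requires only that binding tolerate albumin.

The data therefore show that ERBB2 binding is retained at blood-like albumin levels, with about 50% more signal in this assay, but they do not establish higher affinity. That claim requires equilibrium ERBB2 titrations with and without 600 µM albumin, to separate a shifted midpoint from a raised plateau, run alongside an ERBB2 binder of unrelated scaffold to show whether any shift is particular to these variants.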